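An immunologist would naturally expect macaques to reject a partly mouse antibody delivered by gene therapy, since HIV antibodies delivered that way often vanish within weeks. Yet such a hybrid can work for months. The HIV antibodies may be poor guides because they are unusually heavily mutated.

Chemists likewise expect a particular NMR signal to move upfield when a molecular ring slides onto its docking site. Tether a large, flat porphyrin to the ring and it moves downfield, probably because the molecule folds. Both forecasts assume that the new case shares a property of the old ones.

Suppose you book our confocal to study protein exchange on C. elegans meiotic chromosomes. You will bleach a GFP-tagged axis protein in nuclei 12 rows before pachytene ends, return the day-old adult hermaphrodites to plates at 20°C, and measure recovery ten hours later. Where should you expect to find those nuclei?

The customary forecast, one row per hour, is also inherited, and will make your nuclei seem like those behind it. Its source, corresponding to the HIV antibodies or the plain ring, is movement averaged from meiotic entry onward. It sends you to two rows before the end, where nuclei that were never bleached could pass for complete recovery.

Look about six rows before the end. Movement slows from roughly 1.2 rows per hour in early pachytene to 0.8 in mid-pachytene and 0.57 in the final 12 rows. Before your session, we recommend photoconverting three rows of Dendra2-H2B nuclei at your starting position in at least five gonads, and locating the band ten hours later.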